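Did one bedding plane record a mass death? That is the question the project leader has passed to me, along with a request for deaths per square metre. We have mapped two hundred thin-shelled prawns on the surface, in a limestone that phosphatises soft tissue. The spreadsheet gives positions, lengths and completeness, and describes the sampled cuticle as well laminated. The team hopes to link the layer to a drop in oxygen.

I must establish which prawns contain muscle before counting any deaths, because accumulated moults could mimic a kill. "Well laminated" cannot supply even probable deaths. That inference comes from lobsters, and prawn moults can preserve lamination down to the fine inner layers. The evidence is too sparse to provide a correction factor.

I'll check that muscle is routine in comparable specimens from these beds, then survey the bodies in visible light and 365 nm ultraviolet. Seemingly vacant ones need several emission readings, each covering about one square millimetre, through a 410 nm long-pass filter. I'll normalise each to its maximum and compare it with our own muscle and cuticle, since both luminesce.

Bodies with muscle count as deaths. Well-exposed bodies confirmed to lack expected muscle count as moults, especially if only the carapace is missing and the sediment shows tranquil, rapid covering.

I'll divide carcasses by mapped area, then add the indeterminate specimens for an upper figure. If muscle rarely survives here, that range may be too wide to support any claim of mass mortality.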